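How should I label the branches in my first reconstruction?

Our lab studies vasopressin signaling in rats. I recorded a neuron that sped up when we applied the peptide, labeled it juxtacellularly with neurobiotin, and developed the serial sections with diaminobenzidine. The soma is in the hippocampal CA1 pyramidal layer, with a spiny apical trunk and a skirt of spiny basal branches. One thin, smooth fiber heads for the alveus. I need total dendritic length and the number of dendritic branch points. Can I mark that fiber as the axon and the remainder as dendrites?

Nearly everyone would begin by identifying the one axon and assigning the rest to the dendritic tree, and for your cell that is correct.

It becomes risky when the filled cell is itself a vasopressin magnocellular neuron of the hypothalamus. Limited anatomical evidence indicates that those cells can send out several axon-like processes, so each process has to be followed to its end before it is named. Your soma position and spiny apical and basal trees identify a CA1 pyramidal neuron, which normally has a single axon. Responding to vasopressin does not change that.

You can proceed in the standard way.

1. Put the sections in order and align them using blood vessels and the cut ends of labeled branches.
2. Outline the soma, then follow the smooth fiber back to its origin under oil immersion. It may leave a basal dendrite, which is common in CA1 and still gives you one axon.
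3. Tag that fiber and all its collaterals as axon, so that they stay out of your dendritic totals.
4. Trace the remaining processes as apical or basal dendrites, focusing through each apparent fork to distinguish a true branch from a crossing.
5. Join the pieces across sections, and mark every ending as natural, cut or faded.
6. Measure the mounted section thickness. Multiply depth coordinates by the cutting thickness divided by the mounted thickness to correct for shrinkage in depth.
7. Sum the lengths and count the branch points, giving apical and basal values as well as totals. If any dendrites are cut or faded, say that the totals are underestimates.

You do not need to process distant sections or stain for additional axons to get these two measurements. The sections containing the complete dendritic tree are enough.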